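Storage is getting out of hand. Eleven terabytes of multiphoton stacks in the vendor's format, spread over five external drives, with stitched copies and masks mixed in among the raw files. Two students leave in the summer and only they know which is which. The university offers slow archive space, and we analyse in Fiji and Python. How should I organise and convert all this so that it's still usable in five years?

Start with the students, because their knowledge is the part you can't recover. Have them fill in one spreadsheet listing each dataset's path, sample, date, settings and status as raw, stitched or mask, including what it was derived from.

Meanwhile, copy all five drives untouched to the archive, with checksums, and keep a second copy elsewhere. Then organise by project and experiment, with separate raw and derived folders and a README. Make raw files read-only, and don't rename within multi-file datasets, which can break them.

Keep the vendor originals and convert what you'll reuse with Bio-Formats to losslessly compressed OME-TIFF, or OME-Zarr for huge mosaics (bundled before archiving). Check voxel sizes and channels in Fiji and Python.

Before summer, have someone else restore a dataset and reproduce one result unaided.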